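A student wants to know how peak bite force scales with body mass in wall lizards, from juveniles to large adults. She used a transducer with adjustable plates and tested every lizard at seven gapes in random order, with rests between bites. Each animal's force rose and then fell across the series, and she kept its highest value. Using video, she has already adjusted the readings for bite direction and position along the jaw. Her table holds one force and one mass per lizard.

**1. Most people would first regress log force on log mass. When would that mislead?**

It misleads when animals of different sizes are recorded at different fractions of their peak, as can happen on fixed plates. The best opening angle may itself move with size, so a widely gaping juvenile could be nearer its optimum than an adult. One would then estimate the optimum for each size class and divide each reading by the fraction of peak available at its angle.

**2. Which detail decides whether that applies here?**

Every lizard was tested across gapes, and its force rose and then fell. Its peak was therefore bracketed and measured directly. Wherever the optimum lies for juveniles or adults, the retained values already reflect it.

**3. What should the student do?**

She should fit log force = a + b log mass, inspect the residuals, and report b with its confidence interval. She needs no muscle model or angle correction, because her table already contains the peaks she wants to compare.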